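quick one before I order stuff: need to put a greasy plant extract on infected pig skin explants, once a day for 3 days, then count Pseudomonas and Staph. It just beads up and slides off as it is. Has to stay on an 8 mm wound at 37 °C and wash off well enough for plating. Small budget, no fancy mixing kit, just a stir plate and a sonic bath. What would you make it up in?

I'd use 25% w/w poloxamer 407 (Pluronic F-127). It's cheap, disperses greasy material, sets at 37 °C and liquefies again in the cold for washing off.

1. Stir 5 g into 15 g of ice-cold sterile water and refrigerate overnight until clear.
2. Loosen the extract in a little ethanol, keeping final ethanol at 5% or less. Stir it into the gel on ice, starting at 1 to 5% extract, and sonicate briefly in iced water.
3. Blot the wound and apply about 50 µL with a chilled, cut tip onto warm skin. Keep the chamber humid and the medium below the wound surface.
4. Rinse gently before each new dose. At harvest, vortex and homogenise in cold PBS or Dey-Engley neutralising broth, and count the final wash too, as it will contain bacteria.

Try a spare explant overnight first, since extract and ethanol can shift gelling. If it runs, go to 28 to 30%. If it separates, premix the extract with Tween 80 (1% final). Your fallback is 3% hydroxyethylcellulose with Tween, which is cheap enough to order alongside but rinses off more slowly. Skip PEG400 bases and DMSO, since both can inhibit Pseudomonas at ordinary formulation strengths and hide the extract's effect.

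Include untreated and vehicle-only wounds to check that the gel and ethanol don't lower counts themselves, and spike about 100 CFU of each organism into treated, uninfected homogenate to check that carryover isn't killing on the plate. Cetrimide and mannitol salt agars will separate your counts.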